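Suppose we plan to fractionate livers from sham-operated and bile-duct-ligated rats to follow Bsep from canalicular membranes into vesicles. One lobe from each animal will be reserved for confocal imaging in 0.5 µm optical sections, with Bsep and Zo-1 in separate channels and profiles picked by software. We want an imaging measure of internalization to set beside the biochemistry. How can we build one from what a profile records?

Begin with the anatomy. Two hepatocytes enclose a canaliculus and seal its edges with tight junctions. A suitably placed line therefore passes through cytoplasm, junction, canalicular interior, junction and cytoplasm again. Extract such lines perpendicular to straight, unbranched stretches, making them 8 µm long and 0.3 µm wide at 0.1 µm per pixel.

A clean crossing gives two Zo-1 peaks with little signal elsewhere. Accordingly, require peaks 0.8–2.5 µm apart, heights matching within 15%, a valley under 20% of the smaller peak, and flat tails. Bsep is the outcome, so it plays no part in selection.

Passing those limits is not enough, as the ratio derived below can still differ between two control livers. Order the accepted profiles by symmetry and valley depth, equally weighted, and take the leading 20–30 from each image. This also widens the separation between groups.

Internalization moves Bsep from membrane to cytoplasm, which suggests dividing one by the other. For the denominator, sum both sides to obtain N, from 0.5 µm cytoplasmic windows near the membrane, and F, from 1 µm windows deeper in the cells.

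The numerator is the choice that matters most. Anatomy offers either the interior or the edges, and performance decides between them. Center/cytoplasm responds to ligation, but less strongly than junction/cytoplasm. Center/junction does not reveal the change, and inside/total is a much poorer discriminator than the junction ratio. An insensitive score could make the images seem to contradict a real shift in the fractions. So discard the center and define M as the summed Bsep in a 0.5 µm window on each Zo-1 peak.

The result is M/(N + F), which decreases as Bsep moves inward. Whole-profile variance outperforms it on manually drawn lines, but falls behind it on software-selected ones. For these livers, average M/(N + F) within each rat and compare it with that rat's fractionation result.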